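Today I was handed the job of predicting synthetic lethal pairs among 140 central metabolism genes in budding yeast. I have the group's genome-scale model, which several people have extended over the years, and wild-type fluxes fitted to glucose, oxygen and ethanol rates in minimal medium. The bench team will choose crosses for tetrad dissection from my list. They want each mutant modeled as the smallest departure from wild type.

A flux has a numerical size only relative to how its equation is written, whereas coefficient times flux is a real production rate. My predecessors could have scaled any equation as they liked. With either form of MOMA, their choices would help decide which pairs I call lethal.

So I'll use MiMBl and compare turnovers. After splitting reversible reactions in the matrix S and reference w, I'll compute tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for all internal metabolites, retaining cofactors. For every single and double mutant, I'll close the affected reactions and minimize Σₘ|tₘ(v) − tₘ(w)| within bounds at steady state. I want pairs where biomass flux survives either deletion but vanishes with both.

My first test will be a copy with several equations rescaled and their bounds and reference fluxes inversely adjusted. It must return identical growth and distance.

Three exchange rates won't determine internal fluxes, so I'll repeat with equally well-fitting references. Experimental support is thin, and I expect to miss most interactions. I'll run growth-maximizing flux balance analysis alongside and let the tetrads judge both.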